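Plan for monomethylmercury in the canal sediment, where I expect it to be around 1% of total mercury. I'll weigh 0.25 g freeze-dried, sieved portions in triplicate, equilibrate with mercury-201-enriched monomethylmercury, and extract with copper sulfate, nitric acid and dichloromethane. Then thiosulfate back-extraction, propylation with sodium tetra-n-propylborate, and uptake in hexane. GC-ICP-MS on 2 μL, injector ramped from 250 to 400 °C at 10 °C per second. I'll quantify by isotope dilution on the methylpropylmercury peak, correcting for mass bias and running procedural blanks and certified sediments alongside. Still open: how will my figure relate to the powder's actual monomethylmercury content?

Let's assume roughly 1 μg/g total mercury, so each portion holds 250 ng, including 2.5 ng as monomethylmercury. With a few hundred microlitres of hexane, we inject around 10–20 pg, comfortably measurable, and the reagents are in vast excess over mercury.

Could acid, propylation or the hot injector destroy some? Suppose we lose even 20%. The equilibrated mercury-201 spike loses the same fraction, and the inorganic or elemental products leave the methylpropylmercury peak, so our ratio is unchanged. Losses would have to push the signal towards the blank to matter.

The reverse reaction deserves a look, because isotope dilution cannot correct for newly made methylmercury, and we have a hundredfold excess of inorganic mercury. If propylation accidentally methylated 0.1% of that whole pool, we would gain 0.25 ng and read 10% high. But dichloromethane leaves most inorganic mercury behind first. With a few percent carried over, the same conversion adds under 1%. The leach does see the whole pool, but is mild and much less prone to methylation than distillation.

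So we should get the powder's actual monomethylmercury content within ordinary analytical uncertainty, roughly 5–10%, with no substantial bias either way. We can run it as planned.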